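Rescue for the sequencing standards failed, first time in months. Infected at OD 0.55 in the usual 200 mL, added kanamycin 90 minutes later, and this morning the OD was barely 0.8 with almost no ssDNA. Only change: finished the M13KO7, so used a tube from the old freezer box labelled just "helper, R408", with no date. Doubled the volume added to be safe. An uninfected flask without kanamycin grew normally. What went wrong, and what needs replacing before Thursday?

The kanamycin stopped your culture. Unlike M13KO7, R408 carries no kanamycin resistance gene, so even successfully infected cells stayed sensitive. That explains the stall at 0.8 and the missing ssDNA, and doubling the helper could not have helped. Your control flask suggests that the cells and medium are fine.

The only thing to replace is the helper. Order or borrow M13KO7 today, which is the best choice for sequencing standards because it keeps your established process unchanged. VCSM13 is also kanamycin resistant and works with essentially the same protocol. Discard the failed culture and start from a fresh colony or your usual starter.

If neither can arrive in time, R408 is a perfectly good helper when you leave out the kanamycin and keep only the phagemid antibiotic. This failure tells you nothing about whether that undated tube is viable, so titer it tonight by spotting tenfold dilutions on a top agar lawn of your F-positive strain. Filamentous phage keep well, and you should see small, turbid plaques by morning. Alongside that, run a 10 mL rescue without kanamycin and check the supernatant on a gel after heating with SDS. A good phagemid band means that you can scale up.

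For the full prep, infect at your usual OD with 10 to 20 phage per cell. At roughly 4 × 10^8 cells per mL, 200 mL needs about 10^12 pfu. Getting this right matters more with R408, because nothing selects against uninfected cells. If the titer is too low, amplify from a single plaque in phagemid-free host cells, which costs about another day. Check the finished ssDNA for helper carryover before using it as a standard, as the proportion may differ from what you normally see.

Start the full rescue by Tuesday if you can, leaving Wednesday for extraction and checks. And label that tube "no kanamycin" before it goes back in the box.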